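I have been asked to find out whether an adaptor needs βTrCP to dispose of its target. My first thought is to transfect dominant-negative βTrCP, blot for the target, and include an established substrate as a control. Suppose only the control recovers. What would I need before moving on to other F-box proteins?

I would need more, since that pattern occurs with Vpu despite real βTrCP dependence, and conceivably would here. The construct might disturb the assay through side effects, or inhibit too weakly for some readouts.

I should try MLN4924 and dominant-negative Cullin1 separately. If either rescues, I will knock out both βTrCP paralogs and return each alone, as they need not be equivalent. Degradation that largely stops and then returns would establish the requirement. An adaptor mutant could lose other partners too, so it would only be supporting evidence. The other F-box proteins will wait.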